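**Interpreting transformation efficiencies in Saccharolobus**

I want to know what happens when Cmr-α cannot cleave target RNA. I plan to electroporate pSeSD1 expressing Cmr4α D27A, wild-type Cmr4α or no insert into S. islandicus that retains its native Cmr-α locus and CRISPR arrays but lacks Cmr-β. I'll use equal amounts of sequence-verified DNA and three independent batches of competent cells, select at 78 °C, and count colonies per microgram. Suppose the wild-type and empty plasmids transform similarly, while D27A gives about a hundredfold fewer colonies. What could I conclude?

The wild-type plasmid transforms as well as the empty one, so the vector and extra Cmr4α are tolerated. With verified DNA and three batches of cells, a hundredfold drop points to the D27A substitution.

Could the mutant protein be poisonous on its own, apart from Cmr-α? That would require one active-site change to turn a tolerated subunit, expressed from the same vector, into something nearly lethal by an unrelated route. This is unlikely, since D27A removes a catalytic side chain while leaving a protein that can assemble. Each complex contains several Cmr4 subunits, so the mutant can readily enter native complexes. Because target cleavage normally switches off Cmr2's DNase and cyclic oligoadenylate synthesis, complexes that bind a matching cellular RNA would stay active for longer.

You could conclude that cleavage-dead Cmr4α strongly impairs colony formation even with the wild-type gene present, most likely by acting as a dominant negative that leaves Cmr-α switched on. The counts do not identify the triggering RNA or distinguish death from growth arrest.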